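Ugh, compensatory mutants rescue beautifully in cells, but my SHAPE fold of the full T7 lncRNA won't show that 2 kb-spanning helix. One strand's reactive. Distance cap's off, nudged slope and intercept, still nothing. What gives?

Most likely the helix forms in cells but not in your T7 prep. A reactive strand suggests it's mostly unpaired in the tube, and SHAPE restraints penalize pairing it, so nudging slope and intercept or sampling more structures is unlikely to help. I'd trust the rescue, especially if it holds for several different pairs.

Fold the full sequence again without SHAPE, cap still off. If the helix appears, the restraints were hiding it. If not, it can still be real.

These are the causes I'd consider, likeliest first:

1. The RNA folds differently in vitro. Heating and refolding can trap local hairpins, and a contact spanning 2 kb may need proteins or cotranscriptional folding. Your quiet strand could simply be paired elsewhere. Probe in cells with 2A3, NAI or DMS. For tube work, purify without denaturing and try 1, 5 and 10 mM magnesium.

2. Only a fraction of molecules form it. A helix present in 20% could carry the function and barely affect average reactivity. Enrich the compartment where the lncRNA acts, or cluster deep DMS-MaPseq reads with DREEM or DRACO.

3. The algorithm excludes it. Standard folding forbids pseudoknots, so a crossing helix can displace yours, though that alone wouldn't explain the reactivity. Force your pairs and see what gets lost, then try ShapeKnots on a trimmed sequence containing both regions.

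The quickest way to separate these is amplicon probing of both arms in intact cells, gently deproteinized cellular RNA and your T7 prep. Use the same reagent throughout, with untreated controls, two replicates and at least 5,000 reads per position. Protection only in cells points to proteins or other cellular conditions, while protection that survives extraction points to your prep. Reactivity everywhere suggests a minor or transient state.

Include your disrupting and rescue mutants. If mutating one arm raises reactivity 2 kb away and the double mutant restores protection, you have strong evidence without any folding software. Also check that your T7 template matches the cellular isoform.

If probing stays ambiguous, try psoralen ligation with target enrichment, such as COMRADES. Meanwhile, it's reasonable to constrain the helix in your model and label it as genetically supported.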